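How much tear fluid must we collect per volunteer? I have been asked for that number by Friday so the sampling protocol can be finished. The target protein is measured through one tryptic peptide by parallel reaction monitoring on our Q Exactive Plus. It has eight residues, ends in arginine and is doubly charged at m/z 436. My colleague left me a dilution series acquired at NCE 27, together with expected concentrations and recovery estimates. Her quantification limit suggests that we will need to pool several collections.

A dilution series records only the fragments that survive collision, so her limit, and my volume, depend on the energy she used. I calculate 27 × (436 ÷ 500) × 0.9, giving a direct CE near 21. Short 2+ peptides with a terminal arginine generally yield most at 10-12 on this machine, probably because harder collisions shatter the useful ions. I could be asking volunteers for extra tears to replace signal we are throwing away.

Before calculating anything else, I'll run the standard at the minimum CE of 10, then go up two at a time until it clearly weakens. I'll chart roughly ten major fragments and their combined area. Should the first point be highest, I'll label it an instrument-limited maximum.

In tear digest, I'll pick an interference-free quantifier and take its best energy, checking that qualifier ratios hold. I can't assume a gain from such a lightly tested rule, so I'll compare against NCE 27 in triplicate. Then I'll repeat the dilution series in matrix and work out the collection volume from the new quantification limit.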